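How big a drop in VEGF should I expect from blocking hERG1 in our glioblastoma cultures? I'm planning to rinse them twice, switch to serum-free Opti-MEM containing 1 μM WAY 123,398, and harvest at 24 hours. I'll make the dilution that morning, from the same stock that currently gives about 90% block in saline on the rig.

A bad stock would be most people's first fear, but your recordings show that yours works. They show it only for the solution on the rig, however. Put any inhibitor into a different mixture and the share that remains able to act may fall, taking the biological response down with it.

With Opti-MEM as that mixture, expect little or no drop, even if the current matters. Within about 15 minutes at 37°C, 1 μM blocks far less than it does in saline. We don't know why, and neither omitting serum nor diluting that morning prevents it. In responsive cells, halving VEGF can take tens of micromolar, though your line may differ.

Take some incubated medium to the rig first. Try 1, 5, 15 and 40 μM after 15 minutes in Opti-MEM and after a day on cells, comparing hERG1 tail block with fresh saline dilutions and drug-free medium. Then measure VEGF up to a dose that keeps strong block throughout. Include a line with EAG channels but no hERG1 at that dose, where secretion should hold steady. If you run only 1 μM and see nothing, call it inconclusive.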